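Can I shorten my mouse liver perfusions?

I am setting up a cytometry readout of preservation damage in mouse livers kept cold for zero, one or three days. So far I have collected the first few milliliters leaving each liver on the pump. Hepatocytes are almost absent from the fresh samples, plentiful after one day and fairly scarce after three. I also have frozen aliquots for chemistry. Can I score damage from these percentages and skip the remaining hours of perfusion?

Scoring those tubes would rank your three-day livers as healthier than your one-day livers, which is probably backwards. After severe cold ischemia, the first effluent can show a hepatocyte share several times lower than after moderate ischemia. The worst organs release their intact hepatocytes later. Cells may lyse during storage or need sustained flow to detach, but neither explanation is established.

Keep the long perfusion, and sample what accumulates during it.

1. Divert the first effluent, then recirculate for three hours at 21 °C with the same pressure limits for every liver. Rat volumes are 100 ml diverted and about 400 ml recirculated, so scale down and keep your volumes fixed.
2. Mix and collect the recirculated perfusate before adding any fresh medium. This is the sample to keep if you can afford only one. A final flush tends to separate groups less well.
3. Within an hour, concentrate the cells at 200 g and stain them.
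4. Gate whole nucleated cells. Count those positive for ASGR1 and negative for CD45 and an endothelial marker as presumed hepatocytes. SE1 serves in rats, so choose a marker validated in mice.
5. Calculate 100 × hepatocytes / all nucleated cells. Report absolute counts too, because stored livers can shed fewer leukocytes and fewer cells overall.
6. Check that the share rises with aspartate aminotransferase (AST) and falls with bile output and oxygen uptake.

Meanwhile, test your frozen aliquots. High AST and potassium in the hepatocyte-poor three-day samples would point toward severe injury.

The evidence is thin and comes from rats. Pilot the initial, recirculated and final fractions in fresh, moderately injured and severely injured mouse livers, and adopt a fraction that orders all three correctly. Even then, you will have a way to rank groups, with no threshold for whether one liver is viable.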